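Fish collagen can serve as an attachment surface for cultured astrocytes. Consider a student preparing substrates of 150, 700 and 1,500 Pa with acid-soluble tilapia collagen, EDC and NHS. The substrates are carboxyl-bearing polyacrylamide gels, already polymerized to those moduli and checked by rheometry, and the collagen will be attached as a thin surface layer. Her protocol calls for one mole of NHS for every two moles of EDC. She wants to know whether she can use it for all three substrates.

When EDC and NHS turn dissolved acidic collagen into a gel, their proportions govern its stiffness, and an NHS:EDC ratio of 0.1 keeps that response predictable. Here, however, the polyacrylamide has already fixed the modulus, and the reagents merely anchor a coating. The usual ratio of 0.5 is appropriate. The student should activate the surfaces in MES buffer with fresh reagents, rinse, add collagen as her protocol directs, and wash thoroughly. She should treat all three substrates identically and confirm even coverage before seeding.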